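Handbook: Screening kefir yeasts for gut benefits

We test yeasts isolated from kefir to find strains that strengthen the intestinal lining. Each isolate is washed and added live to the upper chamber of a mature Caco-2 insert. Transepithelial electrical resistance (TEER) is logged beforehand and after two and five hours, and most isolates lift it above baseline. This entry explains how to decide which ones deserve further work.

1. Use TEER only to qualify inserts before dosing. Live yeast tend to raise it nonspecifically for about six hours, even while junctions open, so ranking by resistance could favor a damaging isolate. Settling cells may add resistance, but this is unproven.
2. Rank by dye passage instead. Add Lucifer Yellow apically at 1 mg/mL with the yeast. Read basal fluorescence, F, immediately and hourly for at least seven hours (425 nm excitation, 540 nm emission), because dye accumulates slowly.
3. Calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), since yeast-free controls also pass dye. Values reliably below 100 support tightening, and values reliably above it indicate leakage.
4. Assay cell death and stain ZO-1 to distinguish junction changes from cell loss.
5. Include 0.1 and 10 yeast per cell and a harmless reference yeast. The evidence covers only three species, so check yours. A dose-dependent TEER rise shared across species suggests a nonspecific effect.
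6. Test secreted products as sterile filtrates against pH-matched medium. TEER is suitable once the yeast are removed.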